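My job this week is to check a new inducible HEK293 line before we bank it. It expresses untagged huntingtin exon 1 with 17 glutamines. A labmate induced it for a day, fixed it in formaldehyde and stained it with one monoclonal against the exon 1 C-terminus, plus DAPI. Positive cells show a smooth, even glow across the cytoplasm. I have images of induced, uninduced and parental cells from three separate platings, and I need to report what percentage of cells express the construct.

The construct has only 17 glutamines, well within the normal range. I expect it to stay soluble after a day of expression, and the even cytoplasmic signal agrees.

That decides whether one antibody is enough. When expanded exon 1 forms inclusions, a C-terminal clone may mark just their rims while a proline-repeat clone labels their interiors. For counting or describing such inclusions, I would want both on the same coverslip, without retrieval. Here I am detecting diffuse protein, which C-terminal antibodies label well. A proline-repeat antibody would show it poorly and add little, so I will use the existing images.

1. I will confirm that all three conditions were imaged with the same settings, and discard fields only for technical faults such as poor focus.
2. I will segment nuclei in the DAPI channel, so that cells enter the count whether or not they express the construct. Cells cut by the image edge will be excluded.
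3. I will measure mean antibody signal in a narrow band of cytoplasm around each nucleus and subtract the background from a cell-free area.
4. I will set the cutoff from the parental cells of each plating, using their 99th percentile, before looking at the induced values. This allows for autofluorescence and background binding.
5. I will inspect a few overlays to make sure that bright cells are not spilling into their neighbors' measurements.
6. I will calculate percent positive as 100 times the number of cells above the cutoff, divided by all cells measured. The same calculation on uninduced cells will show any leaky expression.
7. I will report each plating's value along with the mean and range, treating platings as the replicates.

The banking record will give the clone, its epitope, the induction time and the cutoff, and will describe the result as the percentage of cells with detectable expression.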